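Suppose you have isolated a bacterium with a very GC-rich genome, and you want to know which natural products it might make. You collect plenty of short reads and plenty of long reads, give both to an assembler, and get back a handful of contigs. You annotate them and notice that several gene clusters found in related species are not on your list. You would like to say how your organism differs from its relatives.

Most people would search the contigs and declare those clusters absent. But a search cannot find DNA that the assembler left out. Hybrid SPAdes and Unicycler lay their foundations with short reads, and at extreme GC those foundations can have gaps. Deep PCR-free sequencing and generous long-read coverage may still leave whole clusters missing. Beyond 70% GC, you could lose over a tenth of the genome.

So let the long reads build their own assembly. Polish it with short reads, although with R10.4 at 40× or more you will gain little. Align the two assemblies as nucleotides, because frameshifts conceal protein similarity. Discount contaminants and duplicated ends, subtract the hybrid length from the long-read length, and divide by the hybrid length. That is your size excess.

Then map the raw long reads to a relative carrying each cluster. Say "absent" only when both those reads and their assembly lack it.

Laboratories disagree here, and hybrids can be close to complete between about 30% and 68% GC. Run the comparison on your own organism.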